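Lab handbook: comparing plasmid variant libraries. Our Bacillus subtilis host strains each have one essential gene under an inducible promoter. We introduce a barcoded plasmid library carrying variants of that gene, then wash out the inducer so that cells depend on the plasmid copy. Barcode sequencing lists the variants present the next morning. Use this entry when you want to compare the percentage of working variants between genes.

1. Treat the morning sample as generation zero. Cells with useless variants can persist on leftover protein, for a time that depends on the gene, so scoring now inflates the percentages unequally.
2. Grow three cultures without inducer for about 15 more generations, keeping OD600 at or below 0.5. Continued division dilutes out failing cells. Count generations by adding log2(final OD/starting OD) for each passage.
3. Carry over roughly 1,000 plasmid-bearing cells per variant, so that chance losses stay rare.
4. Sequence generations 0, 5, 10 and 15 at similar depth per variant, and plot the share of variants under ten reads. This reveals each library's pace of loss.
5. Pick one generation at which all curves are nearly level, extending growth if necessary. Fifteen is not established for this system, so your curves must decide.
6. Divide variants present there by variants designed, and record the fall from generation zero to show how much the early estimate differed.
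7. Flag declining survivors and rebuild surprising ones individually, since presence alone does not prove normal function.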